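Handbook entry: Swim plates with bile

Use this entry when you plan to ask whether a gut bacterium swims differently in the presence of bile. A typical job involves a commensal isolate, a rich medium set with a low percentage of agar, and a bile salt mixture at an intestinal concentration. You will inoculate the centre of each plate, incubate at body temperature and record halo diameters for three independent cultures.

Most people would first pour one agar recipe with and without bile and compare diameters. However, even 0.1% bile salts can soften 0.3% agar and widen halos, so that comparison may exaggerate motility.

1. Warm uninoculated plates of both kinds to assay temperature, and measure how far identical small beads sink in a fixed time. This is the essential step, because equal agar does not guarantee equal firmness.
2. If beads sink further with bile, try adding agar until the depths agree. Never adjust to equalise halos, which would erase the effect you are testing.
3. Inoculate control, unadjusted bile and matched bile plates together. If the weaker gel is what widens the halos, matching should remove the extra spread.
4. Compare growth rates, and film cells in broth with and without bile for speed and motile fraction. If bile wets the surface, even matched plates could show extra spread with swimming unchanged.

Keep one recipe when the beads sink equally. Record wider halos as increased spreading of undetermined cause unless step 4 supports a motility change.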